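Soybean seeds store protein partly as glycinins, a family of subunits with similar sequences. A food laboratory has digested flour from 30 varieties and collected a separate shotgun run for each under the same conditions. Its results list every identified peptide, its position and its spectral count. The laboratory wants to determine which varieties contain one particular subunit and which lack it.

Each peptide's count is real signal plus any background, possibly from carryover or misidentified relatives. Background alone can supply several unique peptides. Consequently, two identifications cannot establish presence, and absence cannot require zero.

Real protein, however, releases peptides along its whole length, while background is sparse and weak. Two measurements follow from this difference.

Shared and never-observed sequence cannot distinguish varieties, so let R be the mature subunit's residues covered by exclusive peptides in any run. For each variety, C = 100 × residues covered by exclusive peptides / residues in R. Let A be the mean count of fixed, non-overlapping exclusive peptides spanning R.

Plot C against A and divide the groups at their gap. Nearly complete C with consistently high counts indicates presence. Partial C with trace counts indicates probable absence. Discordant points remain unresolved, and a continuum supports only abundance reporting.

Poor loading also lowers both quantities, so check an abundant, universal glycinin. Error rates are unknown, so sequence representative varieties.

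Mixed tandem mass tag batches break this reasoning because negative channels can acquire nearly complete coverage. There, compare intensities with same-batch known negatives and confirm independently.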